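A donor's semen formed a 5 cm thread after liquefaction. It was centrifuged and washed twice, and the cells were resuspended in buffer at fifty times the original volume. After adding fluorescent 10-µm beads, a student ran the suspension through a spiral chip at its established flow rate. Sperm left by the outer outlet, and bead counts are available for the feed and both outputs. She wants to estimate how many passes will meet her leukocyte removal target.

Each pass retains a fraction c, equal to outer-outlet beads divided by input beads. Rerunning that output multiplies the fractions, giving cⁿ if conditions stay constant. They do not stay constant in unwashed viscous semen, where large beads can initially shift outward and early passes mainly condition the fluid. These cells, however, were washed and are now in buffer, so the original thread length is irrelevant. Use the ordinary estimate, n = ln(target carryover)/ln(c), rounded up. No conditioning passes are needed. Finish with the usual leukocyte and sperm counts.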